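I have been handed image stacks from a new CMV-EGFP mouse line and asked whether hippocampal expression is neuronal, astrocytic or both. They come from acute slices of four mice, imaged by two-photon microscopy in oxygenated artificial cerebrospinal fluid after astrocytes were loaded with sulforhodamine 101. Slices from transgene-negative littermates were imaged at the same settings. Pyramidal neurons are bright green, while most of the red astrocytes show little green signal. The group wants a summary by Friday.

Bright neurons beside faint astrocytes make me ask how the tissue was prepared. In aldehyde-fixed sections stained with anti-GFP, astrocytes can express the reporter and still stain weakly, probably because fixation masks the epitopes. With such material, I would heat sections before blocking in 0.1 M Tris (pH 8.0) with 50 mM glycine at 80°C for 15 minutes, then compare them with unheated neighbors.

These slices, though, were imaged alive. The green signal is GFP's own fluorescence, with no fixative and no antibody involved. There is nothing to unmask, so I can do the ordinary analysis.

First, I will confirm that laser power and detector gain match across animals and were sensitive enough for dim cells. I will also check the littermate stacks for red dye bleeding into the green channel.

Next, I will choose a common depth range, below the damaged cut surface and shallow enough to give good signal. I will outline astrocyte cell bodies using only the red channel, so that GFP cannot influence my selection. Stepping through individual optical planes will keep me from crediting an astrocyte with light from a passing dendrite.

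Then I will measure green intensity in each outline and set the positive threshold from littermate astrocytes at matching depths. For each mouse and subregion, I will divide the number of astrocytes above threshold by all dye-labeled astrocytes. I will identify green pyramidal neurons by shape and position, but give no neuronal percentage, since I have no independent label for the denominator.

Finally, I will summarize with the mouse as the unit of replication. If the measurements agree with the first impression, Friday's report will say that detectable reporter fluorescence in this hippocampus is mainly neuronal. The stacks in hand are enough for that.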